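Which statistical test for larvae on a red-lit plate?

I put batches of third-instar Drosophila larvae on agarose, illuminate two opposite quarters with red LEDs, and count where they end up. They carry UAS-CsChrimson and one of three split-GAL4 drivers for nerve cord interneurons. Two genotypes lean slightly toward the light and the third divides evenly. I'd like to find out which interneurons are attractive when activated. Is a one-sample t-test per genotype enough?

**Best answer**

No, because that test assumes larvae would divide evenly if your interneurons were left alone. In adults, empty split-GAL4 animals with the effector can show a repeatable liking for red light, even where empty conventional GAL4 animals show none. That rests on little evidence, and larvae may behave differently, so you need to measure their baseline.

Suppose, purely for illustration, that it is +0.15. A genotype scoring +0.15 then has an estimated effect of nothing, while your evenly divided one has an effect of −0.15 and may be aversive. Extra plates would just make you more confident of the wrong answer.

The essential fix is to cross your effector stock to a driver with both enhancerless split halves, ideally in the same landing sites as yours. An empty conventional GAL4 won't do, and omitting retinal is only an extra check. Then proceed as follows.

- Rerun all four genotypes in mixed order, with identical age, rearing, retinal and lighting.
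- Give each batch acclimation, light, rest and light on the other quarters, allowing enough time for crawling. Switching quarters cancels a favored side of the plate but leaves any response to light itself.
- Compute (larvae in light − larvae in dark) / total at the end of each light period, and average the two.
- Take each driver's mean minus the control mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), with s the standard deviation among batches and n the number of batches. Welch's test with a Holm correction handles your three comparisons.
- Interpret reliably positive differences as relative approach and reliably negative ones as relative avoidance. Reserve "no meaningful effect" for confidence intervals inside a margin you picked beforehand.

Also compare time courses and look for daily shifts in the control. Follow up hits with independent drivers and imaging of brain and nerve cord, and back up nulls with a driver known to work. For now, your counts only describe where the larvae went.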